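A feeding plate is supposed to tell you whether a bacterium needs its receptor to take iron from transferrin. With barely enough chelator to stop background growth, a receptor mutant can thrive, probably on loose iron caught by another transporter. Add more chelator, and only normal cells grow. So a part can be dispensable merely because your conditions leave a side door open.

Now try this one.

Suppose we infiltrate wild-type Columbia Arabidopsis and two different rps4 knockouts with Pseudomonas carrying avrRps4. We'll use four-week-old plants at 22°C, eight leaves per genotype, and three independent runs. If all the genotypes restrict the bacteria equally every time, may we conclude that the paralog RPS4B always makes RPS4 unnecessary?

Notice that we've shut one entrance and measured only what arrives. Anything coming by another way hides the closure, and repeating the same conditions repeats the concealment. RPS4 is our iron receptor, backup immunity is the other transporter, and temperature is our chelator dose. We would be calling a conditional redundancy permanent, and crediting a gene that we never tested.

The plates can't tell you which way to turn the dial. You have to know that Columbia without RPS4 can be resistant at 22°C and fully susceptible at just 24°C, and that some of the cover comes from SNC1. By 28°C, wild type fails too.

Other labs have had mixed results, so test it yourselves. Repeat at 22°C and 24°C with empty-vector controls, and measure RPS4's contribution near 24°C if wild type stays protected. Before naming any backup, whether SNC1 or RPS4B, compare wild type, both single mutants and the double at both temperatures.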